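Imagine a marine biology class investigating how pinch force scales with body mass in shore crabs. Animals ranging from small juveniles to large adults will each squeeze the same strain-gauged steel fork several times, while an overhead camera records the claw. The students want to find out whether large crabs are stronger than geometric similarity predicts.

**1. The usual analysis plots log force against log mass. What does it miss?**

One fork will tend to open small claws wider than large ones, so the slope may partly reflect posture. Accounting for opening angle changes the exponent in a leaf-cutter ant, which is a reason to check the crab footage.

**2. How should the students adjust their readings?**

They should standardise for misalignment, fork leverage and contact point, then calculate F/f, where F is force and f is the modelled fraction of peak at that angle. If f falls with mass, the exponent rises; if f climbs, it drops. Since the model decides this, they should use crab muscle parameters and try three: a universal optimum angle, separate optima by size, and a universal optimum with stress or curve width depending on size.

**3. What if the three exponents disagree?**

They should test each model on pinches left out of the fit. A clearly superior model, with peaks inside the observed angles, supplies the exponent. Without one, they should present the lowest and highest exponents, and test small and large crabs on narrower and wider forks that bracket the peak before saying that it moves.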